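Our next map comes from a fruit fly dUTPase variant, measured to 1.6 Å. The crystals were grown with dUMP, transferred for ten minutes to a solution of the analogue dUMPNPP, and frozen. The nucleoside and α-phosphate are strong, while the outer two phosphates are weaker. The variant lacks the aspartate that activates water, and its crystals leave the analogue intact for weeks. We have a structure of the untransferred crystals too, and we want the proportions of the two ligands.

Before choosing coordinates for the monophosphate, ask where it came from. When an analogue is cleaved inside a crystal, attack inverts the phosphorus, and the product can remain with its new oxygen on the attack axis. Product supplied from a bottle may settle differently. In that situation you would need a reference from analogue co-crystals left to finish reacting, or you might mistake an unmodelled oxygen for part of an intermediate.

But this variant does not cleave the analogue over weeks, let alone ten minutes. The dUMP in this crystal is the dUMP we added, and the weak outer phosphates reflect incomplete exchange. The untransferred crystals therefore show exactly the species we need.

So we proceed in the ordinary way. Take dUMP from that structure, place the analogue alongside it as an alternative ligand, and constrain their occupancies to sum to one, provided the nucleoside site is full. Use the outer phosphates to estimate the analogue's share. Finally, check that the B-factors are sensible and that the difference map is clean.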